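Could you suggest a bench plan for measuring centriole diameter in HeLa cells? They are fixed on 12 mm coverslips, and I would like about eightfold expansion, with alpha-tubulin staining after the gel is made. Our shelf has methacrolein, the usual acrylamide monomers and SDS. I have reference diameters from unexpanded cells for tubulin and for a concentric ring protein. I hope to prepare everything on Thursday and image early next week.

Set a timer for the methacrolein anchoring and end it at 7–10 minutes. The long incubations familiar from other anchors leave centrioles unable to swell with the gel, probably because they become overfixed. Expect rings about 15% smaller if you drift to 20 minutes, and about a third smaller after three hours. Your gel would still reach eightfold while the centrioles reached roughly fivefold, so measuring the gel would give no warning.

On Thursday, apply the methacrolein at 0.1% (v/v) and 37 °C as its own step. Adding it during gelation can make tubulin staining discontinuous. When the timer rings, aspirate and wash in PBS two or three times, for 5 minutes each.

Next, embed in PBS containing 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, 0.15% APS and 0.15% TEMED, allowing 1 hour at 37 °C. Do not cut the dimethylacrylamide to get a bigger gel, because the centrioles will lag behind.

Transfer the gel to 200 mM SDS, 200 mM NaCl and 50 mM Tris at pH 6.8 for 1.5 hours at 85 °C. Then wash, expand, immunolabel and expand again, recording how much the gel has grown.

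At the microscope, find about 20 centrioles seen end-on and measure them at the same level. Their mean diameter divided by your tubulin reference is the local expansion, which should agree with the gel's. A native ring near 200 nm should appear near 1,600 nm. Look also for unbroken staining and an unchanged diameter ratio between your two markers.

This window has not been widely tested, and your fixative or acrylate batch may call for recalibration. If the factors disagree, run 3, 7, 10 and 20 minutes side by side, as very brief anchoring also shrinks the result. Adjust denaturation second, and aim for agreement, since excessive denaturation can oversize rings.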